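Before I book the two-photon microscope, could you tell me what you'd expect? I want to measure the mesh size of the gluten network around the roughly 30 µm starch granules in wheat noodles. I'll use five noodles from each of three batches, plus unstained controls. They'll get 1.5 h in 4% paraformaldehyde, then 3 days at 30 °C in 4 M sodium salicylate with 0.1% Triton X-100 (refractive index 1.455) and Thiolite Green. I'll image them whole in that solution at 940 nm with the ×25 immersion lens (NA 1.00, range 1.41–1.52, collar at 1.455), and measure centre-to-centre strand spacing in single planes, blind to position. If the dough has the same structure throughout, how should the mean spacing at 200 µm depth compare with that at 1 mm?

The comparison depends on whether anything that varies with depth can move strands or hide them. The expected spacing is set by the granules, so it is on the order of tens of micrometres. At 940 nm and NA 1.00, the two-photon focus is roughly 0.4 µm wide and 1.5 to 2 µm long.

Residual scattering and index mismatch could broaden that focus at 1 mm. However, the sample is imaged in its clearing solution, with the collar set to the same index, which removes most of the systematic spherical aberration. Remaining scattering mainly reduces two-photon signal. Even a two- or threefold broadening would leave the focus much smaller than a mesh opening, and blur widens a strand without shifting its centre. The mean would rise appreciably only if a substantial fraction of strands merged or disappeared. A few of the finest may be lost, but that should be a small effect in cleared dough, with laser power raised as needed.

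The treatment could also differ between surface and interior. With a rough diffusion coefficient of 10⁻⁶ cm²/s, a small molecule travels a millimetre in a few hours, so three days leaves a wide margin for salicylate and dye. Formaldehyde is smaller and should reach that depth within about the fixation time. Salicylate can swell starch and enlarge the mesh, but after equilibration that should affect both depths similarly. It matters for quoting native dimensions much more than for this comparison.

The mean spacing at 200 µm and at 1 mm should therefore be essentially the same, probably a few tens of micrometres in the cleared noodle. The deeper images will probably be dimmer and slightly softer, without a meaningful shift in centre-to-centre spacing. The microscope can be booked as planned.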